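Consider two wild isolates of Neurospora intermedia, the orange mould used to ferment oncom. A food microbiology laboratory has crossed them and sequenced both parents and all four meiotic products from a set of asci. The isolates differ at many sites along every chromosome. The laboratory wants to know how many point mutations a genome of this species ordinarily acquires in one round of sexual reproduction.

Start from when the mutations arise. Repeat-induced point mutation (RIP) acts before the parental nuclei fuse, so each parent has its own rate, a or b. Counting every 2:2 mutation once, n asci yield about n(a + b) mutations. Dividing by 2n gives (a + b)/2. If b is near zero, this is half the proficient rate, although the cross still shows abundant RIP.

Wild origin does not exclude that case. In N. crassa, Mauriceville (FGSC2225) is a natural rid mutant that a proficient mate does not rescue. Expect roughly five mutations per cycle there, against well over a hundred in proficient genomes. Those figures may not transfer to N. intermedia, so estimate a and b separately.

1. Assign mutations to parents by flanking polymorphisms.
2. For duplicates, their 400 bp flanks and the remainder, divide each parent's count by the fraction of simulated mutations recovered.
3. Sum each parent's corrected counts and divide by n.
4. Check each parent for intact rid and clustered C-to-T or G-to-A changes in duplicates.

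Average only proficient genomes, across several crosses, and use only those backgrounds to mutate duplications.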